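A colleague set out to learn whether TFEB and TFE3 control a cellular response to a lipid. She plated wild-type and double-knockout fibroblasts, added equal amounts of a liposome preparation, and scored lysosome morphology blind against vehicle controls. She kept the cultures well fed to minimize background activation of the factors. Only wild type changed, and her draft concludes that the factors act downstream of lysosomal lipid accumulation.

The deleted genes regulate the very trafficking system that must deliver the lipid, yet accumulation was never measured. Feeding does not remove this concern. Fed double knockouts can collect less dextran and show no detectable cholesterol increase from liposomal cargo, so her negative result could reflect failed delivery. The literature is mixed, and she should establish whether her lines behave this way.

I would ask her to quantify the lipid in washed cells over several doses and times, including early samples and extra-high knockout doses. She should normalize to protein, subtract vehicle content, and confirm lysosomal localization, with a short dextran pulse as a companion check.

The decisive revision is to give each line a concentration producing the same internal amount, holding duration constant and monitoring vehicle toxicity. She can retain equal dosing alongside. Plotting response against remeasured load will then favor either delivery, if the curves merge, or a downstream function, if they separate. Without overlapping loads, she should withhold the conclusion. She also needs evidence of nuclear translocation and target induction in wild type.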